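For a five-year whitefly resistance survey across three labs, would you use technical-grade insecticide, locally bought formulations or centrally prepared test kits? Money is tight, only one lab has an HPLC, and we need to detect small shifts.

I'd use centrally prepared kits, made from technical-grade material by the lab with the HPLC. Small shifts are easily swamped by differences in dosing, and this gives everyone the same verified doses for little more than vials and postage.

Keep the kits simple, with single-use amber vials of measured insecticide, a common solvent and wetter, and instructions for making leaf-dip or systemic uptake solutions on the day. Buy enough of one lot for five years and store it dry, dark and frozen. Make kits each season, check them against a certified standard, and have each lab return an unused vial to reveal shipping or storage losses. Overlap old and new batches before switching.

The biology will probably vary more than the chemistry, so standardise host plant, life stage, temperature, exposure time and scoring. For adults, I'd use six or seven concentrations plus a control, with four replicates of about 20 females, repeated on a second day. Run the same susceptible strain alongside and report resistance ratios with confidence intervals. Confirm species too, since a change from Bemisia MEAM1 to MED can look like evolving resistance.

Before starting, and annually afterwards, have all three labs test that strain with blind-coded kits. This tells you how small a shift you can believe, and anything under twofold will be difficult. Add a diagnostic concentration with a few hundred insects per population, because survivors can reveal emerging resistance before the LC50 moves.

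Sending out technical powder is reasonable if all three labs have good balances and post their stocks back for checking. Ready-coated vials are easier for contact insecticides such as pyrethroids, though their shelf life needs checking. If a compound won't stay dispersed, or kits prove too laborious, distribute one centrally bought formulation lot. Assay it before use and then yearly, and calculate doses from the measured content, because even a sealed, in-date pack can be weaker or stronger than its label. I'd reserve locally bought products for asking whether growers' sprays still work, since differences in strength and adjuvants could mimic or mask the shifts you're looking for.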